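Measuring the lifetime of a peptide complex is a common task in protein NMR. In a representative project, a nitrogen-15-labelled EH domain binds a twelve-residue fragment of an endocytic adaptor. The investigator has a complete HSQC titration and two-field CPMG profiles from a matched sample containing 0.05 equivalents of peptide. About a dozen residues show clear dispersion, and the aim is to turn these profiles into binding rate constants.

Set the bound fraction from the titration Kd, and fit the free and bound R2 independently. With total site and peptide concentrations P and L, the fraction is pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd. In the Bloch-McConnell calculation, R2 values vary by residue and field, |Δω| in ppm varies by residue, and kex is shared. The rate constants are koff = (1 − pB)kex and kon = koff/Kd.

The customary alternative floats pB and equates the R2 values. It fails when conformational exchange inside the complex accelerates relaxation, because the fitted population drops to compensate. Neither the residuals nor |Δω| reveal the failure, yet Kd can be an order of magnitude too high. How often this happens is not established.

To assess a particular sample, look for interface peaks that remain weak near saturation, and compare the customary fit's Kd, (1 − pB)(L/pB − P), with the titration. Give koff from each model. Because the bound R2 also absorbs concentration errors, repeat the calculation across the input uncertainties.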